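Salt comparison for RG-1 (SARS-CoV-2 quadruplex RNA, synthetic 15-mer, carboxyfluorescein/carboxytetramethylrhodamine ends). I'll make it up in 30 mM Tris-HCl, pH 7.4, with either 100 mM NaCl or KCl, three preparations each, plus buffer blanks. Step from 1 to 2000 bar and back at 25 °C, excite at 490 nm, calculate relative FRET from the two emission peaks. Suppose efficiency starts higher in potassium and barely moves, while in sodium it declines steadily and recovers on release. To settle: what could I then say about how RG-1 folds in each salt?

I could say that RG-1 adopts a compact fold in potassium, consistent with a quadruplex, that withstands 2000 bar at 25 °C. In sodium it is less completely or less tightly folded, and pressure reversibly shifts it towards more open conformations.

Higher FRET means closer ends, and potassium generally stabilises stacked G-quartets better than sodium. Pressure favours the state with the smaller volume, including hydration, so the open forms in sodium must occupy less volume. Recovery on release argues against bleaching or degradation. The flat potassium trace needn't mean there is no volume difference, since a sufficiently stable fold would stay almost fully populated.

Could the dyes be shaping the fold of such a short RNA? End labels can stack on quartets and shift stability somewhat, but both salts contain the same construct at the same ionic strength. To create this contrast, the dyes would have to distinguish potassium from sodium, and that selectivity belongs to the quadruplex's central channel. They may shift the exact pressure needed for unfolding, but the greater stability in potassium stands.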